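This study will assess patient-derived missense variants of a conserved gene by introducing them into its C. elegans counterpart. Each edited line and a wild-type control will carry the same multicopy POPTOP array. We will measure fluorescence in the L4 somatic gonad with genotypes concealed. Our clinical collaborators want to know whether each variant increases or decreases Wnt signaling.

Classification will rest on POP-1 localization and cell fate. Fluorescence cannot supply the direction, because this array can brighten with nuclear POP-1 in the L4 gonad. Disabling the activator LIT-1 raises it two- to threefold, so a variant that weakens signaling could resemble one that strengthens it.

As this behavior is not consistent across laboratories, we will first test sys-1 RNAi and a temperature-sensitive lit-1 allele shifted one day before imaging. We will express background-corrected intensities relative to matched controls and flag lines outside control variation.

For each line, we will image gonadal GFP::POP-1 and LIT-1::GFP, count seam cells, and calculate the posterior/anterior nuclear POP-1 ratio in seam sisters. Reference values are 16 cells per side and a ratio near 0.75.

Elevated nuclear POP-1, fewer seam cells and a ratio approaching 1 will be reported as consistent with reduced signaling, even in bright lines. Counts near 35–45 will suggest lost POP-1 repression, subject to agreement with localization. Uncorroborated variants will remain unresolved. Reports will state that seam findings are indirect evidence about the gonad and that these conclusions concern worms.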